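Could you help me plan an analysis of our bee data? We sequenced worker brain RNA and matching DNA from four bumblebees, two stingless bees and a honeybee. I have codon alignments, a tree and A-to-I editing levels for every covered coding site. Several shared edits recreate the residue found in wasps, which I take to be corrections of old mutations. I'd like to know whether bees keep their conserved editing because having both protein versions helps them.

Leave the wasp-like edits in. They suggest G was once acceptable, as expected under either correction or beneficial editing, and your other sites might prefer G today. Instead, ask how many substitutions should have occurred if every site simply preferred A or G. Handle each ancestor-to-descendant path separately.

1. Set the tested bee aside when calling ancestral editing and filtering for conservation, or you will lose the very sites that became G. Require editing in two other species, at least one descended from the ancestor, and average their levels.

2. Tally ancestral recoding and synonymous sites above 10% editing (N and S) and below 5% (Nw and Sw).

3. Assume weak sites prefer A and stronger unwanted editing is removed at least as efficiently. At most NA = S × Nw/Sw strong sites then prefer A, leaving at least NG = N − NA preferring G.

4. Obtain the path's background nonsynonymous and synonymous A-to-G rates, RN and RS, from ancestral adenosines retained in two other species.

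5. Compare the substitutions at strong recoding sites with NA × RN + NG × RS.

6. Simulate repeatedly, drawing each editing and substitution rate from a normal distribution with binomial variance, then NA and both substitution counts from Poisson distributions. P is the fraction of totals at or below your observation.

7. Estimate the adaptive fraction by removing a never-substituting share of N until the simulated median matches your count.

Labs disagree, without a known cause, on whether cephalopod recoding sites become G less or more often than synonymous edited sites, and the result is not established in bees. Change your species set and your ancestral calling rule one at a time. Also try other trees and thresholds. Since edited genes may evolve slowly, recalculate backgrounds within them, over 200 bases from recoding sites.

Few sites or short bumblebee branches will limit power, and overlapping paths are not independent. A deficit supports adaptation among shared, strong sites as a group, without identifying which ones matter.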